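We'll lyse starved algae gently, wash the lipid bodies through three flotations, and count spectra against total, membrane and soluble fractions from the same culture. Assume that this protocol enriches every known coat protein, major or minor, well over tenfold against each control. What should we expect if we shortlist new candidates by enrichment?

Best answer: People will worry that starvation itself changes protein levels, but your controls share the culture, so that isn't a difference between your samples.

The more interesting issue is selecting on a single property, which goes wrong when some true members lack it. In crude fractions from harshly broken cells, a plentiful coat protein can be unenriched against every control. There, abundance must qualify a protein independently, and the marker's ratio is a poor guide.

Your last assumption is the test for that problem, and your protocol passes it. Even the dominant coat protein is strongly enriched, as are the minor ones. Expect the known proteins on your shortlist, along with plausible newcomers and some contaminants. Go ahead and rank reproducibly detected proteins by enrichment, then localize the leading fusions against a neutral lipid stain as usual.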